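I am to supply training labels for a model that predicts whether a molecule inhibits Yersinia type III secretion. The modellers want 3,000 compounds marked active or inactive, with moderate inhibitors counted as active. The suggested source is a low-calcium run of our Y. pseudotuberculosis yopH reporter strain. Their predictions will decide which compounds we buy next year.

My worry is the inactive column. This reporter can read normally when secretion is down 30–50%, so real inhibitors could enter the training set as negatives and teach the model to avoid their relatives. Retesting only the positives would leave those errors in place.

Each of the 3,000 labels therefore needs its own secretion measurement. I'll assay exported YopM–β-lactamase in cleared supernatants, set the threshold from replicate variation, and weed out toxic compounds and β-lactamase inhibitors. Once gels confirm the actives, those are the labels I'll send.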